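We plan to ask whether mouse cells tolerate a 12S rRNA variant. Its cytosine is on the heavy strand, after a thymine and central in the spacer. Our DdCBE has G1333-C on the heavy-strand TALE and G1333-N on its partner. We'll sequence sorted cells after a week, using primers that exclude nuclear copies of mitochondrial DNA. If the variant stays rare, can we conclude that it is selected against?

Your primers dispose of the usual worry, that unedited nuclear copies dilute the signal.

However, you are inferring loss of an edit from a single arrangement of a split enzyme. How the halves are arranged biases the enzyme towards one strand, probably through its position on the helix, so a rare edit may simply have been made rarely. Yours favours the light strand, and could make a harmless variant look harmful.

Put G1333-C on the light-strand TALE, across from the target, with G1333-N on the heavy-strand TALE, and compare both versions at a week. Once you have substantial editing, follow the load after editor expression ends, since a decline would be better evidence of selection. Check the whole mitochondrial genome too. If other edits could explain a fitness cost, bring them towards background with a 3′ ribozyme, T2A linkage or both, and confirm that your variant is still installed.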